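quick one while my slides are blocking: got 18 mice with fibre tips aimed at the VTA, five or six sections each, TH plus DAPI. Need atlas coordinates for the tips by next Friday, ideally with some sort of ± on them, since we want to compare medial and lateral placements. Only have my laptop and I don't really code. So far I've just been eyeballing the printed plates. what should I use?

I'd use QuickNII with the Allen mouse atlas, followed by VisuAlign to correct distortion. Both are free, need no coding and run on a laptop. Allow two or three days for your hundred or so sections.

Export downsized PNGs, about 1500 pixels wide, numbered in cutting order (mouse01_s001 and so on), keeping left and right consistent. Run each mouse through the DeepSlice website for a starting alignment, then open that in QuickNII. Adjust the AP level and cutting angle using the TH pattern, fasciculus retroflexus, medial lemniscus and interpeduncular nucleus, keeping one angle per brain.

Take the tip as the centre of the track's flat end on the section where it's deepest, hover over it in QuickNII and record the coordinates. That readout won't include VisuAlign's corrections, so skip the warping if the VTA already fits well. If many sections are distorted, ABBA with QuPath is better, though slower to set up. Note which coordinate system you use, because Allen to bregma conversions are approximate.

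For the ±, have a colleague independently align and mark five or six mice, and report the typical difference per axis as repeatability. Expect very roughly 100 to 200 µm, worst in AP, where section spacing also limits you.

Also measure each tip's distance from the midline in Fiji, blind to the results. It's a quick check and your fallback for Friday. Analyse laterality as a continuous variable if you can, since tips near a medial/lateral cutoff could belong to either group.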